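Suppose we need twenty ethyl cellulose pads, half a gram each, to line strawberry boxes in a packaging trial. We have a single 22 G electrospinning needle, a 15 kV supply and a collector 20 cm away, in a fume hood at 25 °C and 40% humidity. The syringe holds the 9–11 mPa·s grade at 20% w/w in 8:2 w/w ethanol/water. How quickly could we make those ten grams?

Aim the needle downward and test 150 mL/h for ten minutes. You should collect about four grams, over a hundred times what the customary 1 mL/h gives. If you crept upward instead, you could meet an unstable jet at 10–30 mL/h and give up. Keep going, because this recipe runs steadily at 150, at least in short runs. Your fibers will be porous, thicker and somewhat weaker. So, if the jet holds and the dried fibers are separate and bead-free, make your pads from three short runs.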